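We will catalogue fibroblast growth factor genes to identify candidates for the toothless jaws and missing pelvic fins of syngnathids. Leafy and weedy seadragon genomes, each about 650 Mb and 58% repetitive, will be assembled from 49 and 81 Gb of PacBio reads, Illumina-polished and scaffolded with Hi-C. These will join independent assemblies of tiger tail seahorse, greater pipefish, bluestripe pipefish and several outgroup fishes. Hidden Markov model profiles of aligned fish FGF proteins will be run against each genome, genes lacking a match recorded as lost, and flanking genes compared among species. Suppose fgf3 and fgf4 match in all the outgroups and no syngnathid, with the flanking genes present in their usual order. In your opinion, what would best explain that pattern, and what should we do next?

Let's start with what a profile search responds to: recognisable coding sequence in an assembly. We get a blank if the gene is gone, if it was never assembled, or if it has diverged beyond recognition.

Could gaps hide these genes? With 58% repeats, that is worth asking, especially as fgf3 and fgf4 are neighbours and one gap could swallow both. But we have roughly 75-fold and 125-fold long-read coverage, the flanking genes are in order, and the same hole would have to recur in independent seahorse and pipefish assemblies while sparing every outgroup. That is very unlikely. Divergence is also a weak explanation, because the FGF core is well conserved and these profiles detect even distant family members. The other syngnathid FGFs give us a built-in check on sensitivity.

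Now, what would we see if the genes really were gone? We would see the usual neighbours joined by continuous sequence with no intact FGF exons where these two belong, consistently across the family. That fits our pattern.

So our best explanation is real loss of fgf3 and fgf4 in a common ancestor of these syngnathids, possibly through one deletion. Next we align the interval against the outgroups, confirm that long reads span it, and search it and the raw reads for remnants or relocated copies. Then we test function, since shared loss makes these genes candidates without showing that they caused either trait. We would examine tooth and pelvic fin development in single and double knockouts of a fish that has both structures, and look for compensating FGF expression in syngnathid embryos.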